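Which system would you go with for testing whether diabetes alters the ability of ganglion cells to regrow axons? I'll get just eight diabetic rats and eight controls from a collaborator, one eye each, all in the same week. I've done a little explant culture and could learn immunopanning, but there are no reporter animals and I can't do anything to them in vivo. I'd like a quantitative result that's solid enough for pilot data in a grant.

I'd use explants. Immunopanning adult rat ganglion cells gives low yields and poor survival, which is too risky with sixteen irreplaceable eyes.

Cut six to eight pieces per retina at matched eccentricity and culture them ganglion cell side down on poly-D-lysine and laminin in Neurobasal-A/B27. Uninjured adult retina grows sparsely, so give half BDNF (50 ng/ml) and CNTF (10 ng/ml), making those your primary comparison. Process both groups together each day.

Fix at seven days, stain for Tuj1 and GFAP, and count thin, GFAP-negative axons crossing rings 250 and 500 µm from the edge, blinded. Migrating glia can express Tuj1, and the co-stain will show whether that matters in diabetes. Average per rat, so n is eight. Add RBPMS counts to distinguish fewer surviving cells from poorer regrowth.

Rehearse on age-matched rats first, including any transport delay. Standard Neurobasal-A contains 25 mM glucose, so consider a lower glucose formulation.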